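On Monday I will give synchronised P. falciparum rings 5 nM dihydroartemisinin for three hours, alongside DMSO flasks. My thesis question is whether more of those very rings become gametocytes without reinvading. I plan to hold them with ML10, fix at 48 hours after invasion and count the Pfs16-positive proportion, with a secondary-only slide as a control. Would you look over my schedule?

Extend it to Friday. This treatment can increase Pfs16 positivity with no detectable gain in gametocytes, and neither of your controls would reveal that.

Restrict ML10 to the staining aliquot, and give the remainder N-acetylglucosamine after washing. On Tuesday, before rupture, determine each flask's parasitaemia. On Friday, determine gametocytaemia by Giemsa, accepting only definite D-shaped or elongated cells. Friday's value divided by Tuesday's, times 100, is your conversion percentage.

The warning rests on limited evidence, so compare drug-to-DMSO ratios for both readouts. If staining alone increases, write that conversion was not demonstrated.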